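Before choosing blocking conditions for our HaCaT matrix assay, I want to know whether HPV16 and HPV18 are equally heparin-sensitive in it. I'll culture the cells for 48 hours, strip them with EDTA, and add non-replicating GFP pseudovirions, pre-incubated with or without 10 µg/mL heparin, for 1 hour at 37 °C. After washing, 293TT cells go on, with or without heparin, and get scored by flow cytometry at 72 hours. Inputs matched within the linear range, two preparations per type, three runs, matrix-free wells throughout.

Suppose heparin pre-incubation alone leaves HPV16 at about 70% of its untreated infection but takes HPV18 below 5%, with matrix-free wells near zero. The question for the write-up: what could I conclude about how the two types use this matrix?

The GFP signal counts reporter cells transduced by particles that stayed in the well through washing and remained infectious. Near-zero matrix-free wells exclude meaningful contributions from plastic binding or residual free virus. Matched inputs in the linear range also exclude saturation as the reason HPV16 appears resistant. If the two types responded alike, their normalised values would be similar, whereas these differ more than fourteenfold.

One concern is that HaCaT matrix might lack a receptor that other keratinocytes supply to HPV18. That could limit generalisation, but it cannot make the difference on this matrix artificial. Both types meet the same material, each is compared with its own untreated control, and the question concerns the HaCaT assay itself.

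A second concern is that infection combines attachment, transfer and entry. HPV18 could fail to attach, or could attach while carrying heparin that blocks a later step. Free heparin is washed away in the pre-incubation-only arm, and capsid-bound heparin has 72 hours to exchange, which makes reduced attachment the likelier explanation. Even so, GFP alone does not locate the block. Measuring matrix-bound L1 after washing would do so, if that claim is wanted.

The supported conclusion is that the types differ markedly in their use of HaCaT matrix under heparin competition. HPV16 retains a largely heparin-resistant route to matrix-mediated infection, whereas HPV18 depends almost entirely on a heparin-sensitive interaction. This is consistent with HPV16 using a non-heparan-sulfate partner, plausibly laminin-332, and HPV18 relying more on heparan sulfate, although the assay does not identify the receptors. Pre-incubation with 10 µg/mL heparin is therefore an effective block for HPV18 but inadequate for HPV16. The arm with heparin also present during the 293TT incubation will show whether continued exposure gives a block suitable for both.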